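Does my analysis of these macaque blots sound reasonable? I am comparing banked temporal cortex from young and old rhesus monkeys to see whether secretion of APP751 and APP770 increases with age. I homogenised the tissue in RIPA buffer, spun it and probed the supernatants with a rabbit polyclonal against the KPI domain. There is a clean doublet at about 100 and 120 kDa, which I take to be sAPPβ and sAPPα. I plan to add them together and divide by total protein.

**Best answer:** Identify the bands before adding them. In human cortex, anti-KPI can detect a band near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise. It may be immature APP or APLP2, and counting it could create or hide an age effect. That evidence is limited to one antiserum and a few extracts, so test your monkeys directly.

Run pooled extract on a 7.5% gel. Probe with your antibody and a mouse cleavage-specific anti-sAPPα in separate fluorescence channels, with anti-sAPPβ in parallel lanes. Confirm that both work in macaque. Find the KPI band overlapping the upper sAPPα band, ignoring the lower sAPPα band, which comes from KPI-free APP695. Box only that KPI band, ending at the intensity minimum beneath it. If your lower band is unrecognised, record it separately as unidentified.

Also, RIPA solubilises full-length APP, which can run with the secreted forms. Your normalised upper band is therefore pooled "APP-KPI immunoreactivity". To claim that secretion increases with age, show a rise in the upper band detected by a cleavage-specific antibody.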